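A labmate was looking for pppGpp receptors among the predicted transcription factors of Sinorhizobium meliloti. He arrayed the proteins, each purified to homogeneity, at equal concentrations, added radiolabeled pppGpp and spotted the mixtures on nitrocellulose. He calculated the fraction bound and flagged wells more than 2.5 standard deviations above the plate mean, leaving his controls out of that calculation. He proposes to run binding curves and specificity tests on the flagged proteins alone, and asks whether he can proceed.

His plan is reasonable. Saving specificity tests for hits becomes risky when a screen uses crude overexpression lysates. There, host GTP-binding proteins capture the probe, and overexpressed ones can widen the plate's spread enough to hide a selective binder. That is the reason to screen a whole lysate library both with and without 100 µM unlabeled GTP.

His wells, however, contain purified transcription factors. The host proteins have been removed, so there is no lysate background for GTP to suppress and little reason to spend protein on a second complete pass.

He should go ahead with the usual follow-up. After checking the spot images and raw fractions against his controls, he should repeat the flagged wells. For each reproducible hit, he should titrate protein against a fixed trace amount of probe and fit fraction bound against concentration to estimate Kd. Unlabeled pppGpp and GTP, added in separate reactions, will then show which nucleotide competes. Any claim of selectivity inside cells will require testing GTP at millimolar concentrations.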